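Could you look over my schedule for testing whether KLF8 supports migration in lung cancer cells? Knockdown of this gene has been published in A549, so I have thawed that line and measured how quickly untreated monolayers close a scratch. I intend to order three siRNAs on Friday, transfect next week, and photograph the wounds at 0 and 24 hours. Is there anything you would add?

Hold the order. KLF8 mRNA is nearly absent from untreated A549 cells, so despite the publication, siRNA will probably do nothing or act off target. You can verify this in control samples from several unrelated RNA-seq studies. Divide KLF8 by the protein-coding total and multiply by a million. Values consistently under one, with the housekeeping gene TBP well detected, suggest a silent gene. Screen other lung lines likewise, then compare the best with your A549 stock by qPCR, reading raw Ct values. Schedule knockdown only in cells that clearly express KLF8.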